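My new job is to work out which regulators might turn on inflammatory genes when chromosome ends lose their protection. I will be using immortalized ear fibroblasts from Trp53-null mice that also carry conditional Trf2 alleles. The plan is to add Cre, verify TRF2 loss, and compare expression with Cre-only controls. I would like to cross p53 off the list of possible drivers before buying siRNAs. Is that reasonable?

I would hesitate if my only reason for discounting p53 were SV40 large T. Mouse fibroblasts immortalized with it still induce p53 targets after TRF2 deletion, so I would have to compare Cdkn1a, Mdm2 and Gdf15 with undamaged controls first.

My cells come from Trp53-null mice, though. With the gene absent, no amount of telomere damage can activate p53, and even a rise in Cdkn1a would have to come from another regulator. I will cross p53 off and buy siRNAs against the remaining candidates.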